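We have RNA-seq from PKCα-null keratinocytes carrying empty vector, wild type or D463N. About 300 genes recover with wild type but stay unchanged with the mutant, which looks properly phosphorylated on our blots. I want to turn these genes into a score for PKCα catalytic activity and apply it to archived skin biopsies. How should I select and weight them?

Before weighting anything, establish which genes report catalysis. Your contrast captures everything D463N has lost, and normal priming does not guarantee that its non-catalytic functions survive. Its ATP affinity is down more than 1,000-fold, and cells handle it differently from wild type. D463H is just as dead, but loses only around 100-fold in affinity and can amplify wild-type transcriptional effects.

Repeat the sequencing with D463H added, matching all PKCα proteins to endogenous abundance. Low D463N levels alone could mimic failed rescue. Determine each protein's ATP Kd by titration, and confirm which mutant tracks wild-type turnover after PMA.

Remove genes restored by either mutant, since they can respond without catalysis. Flag those that D463H pushes beyond wild type as possible gain-of-function effects. Keep genes that neither restores, and see whether acute inhibition affects them too, allowing for conformational effects of the drug. Weight the survivors by their wild-type response and validate on independent samples.

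The cellular evidence for this allele difference comes largely from one glioma line, and findings elsewhere are mixed, so verify it in keratinocytes.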